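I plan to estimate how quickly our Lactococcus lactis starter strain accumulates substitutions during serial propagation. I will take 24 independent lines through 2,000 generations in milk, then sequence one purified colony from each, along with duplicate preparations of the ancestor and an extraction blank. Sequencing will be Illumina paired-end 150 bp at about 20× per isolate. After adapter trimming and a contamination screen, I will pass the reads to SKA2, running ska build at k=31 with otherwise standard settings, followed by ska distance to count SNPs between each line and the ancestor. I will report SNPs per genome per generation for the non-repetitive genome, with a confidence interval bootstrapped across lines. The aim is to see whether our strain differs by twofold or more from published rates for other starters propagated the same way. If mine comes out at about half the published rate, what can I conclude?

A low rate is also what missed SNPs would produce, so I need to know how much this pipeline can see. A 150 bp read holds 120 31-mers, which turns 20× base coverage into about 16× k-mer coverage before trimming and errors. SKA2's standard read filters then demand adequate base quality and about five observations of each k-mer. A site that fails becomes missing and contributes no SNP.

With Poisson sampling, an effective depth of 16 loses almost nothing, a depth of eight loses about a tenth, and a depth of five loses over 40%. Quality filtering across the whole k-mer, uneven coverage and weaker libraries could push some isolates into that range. Could ordinary reads lose enough to explain the whole gap? If just 3% of bases failed the quality filter, scattered independently, only about 40% of 31-mers would pass, leaving a depth near six. Each sample would then keep roughly 70% of its sites. A SNP has to survive in both the line and the ancestor, so I would count only about half. Bootstrapping cannot reveal a loss shared across lines, and the ancestor duplicates would still show zero differences.

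I therefore could not conclude that our strain is slower, because the filter alone might produce that result. At the same depth, requiring three observations would keep nearly 90% of sites per pair. I will inspect the k-mer counts with ska cov, rebuild from the reads with a minimum count just above the error peak, probably three, and recompute the distances. I will also check how much of the non-repetitive genome each line shares with the ancestor. Once that is nearly complete, I can compare the new rate and its interval with the published values.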